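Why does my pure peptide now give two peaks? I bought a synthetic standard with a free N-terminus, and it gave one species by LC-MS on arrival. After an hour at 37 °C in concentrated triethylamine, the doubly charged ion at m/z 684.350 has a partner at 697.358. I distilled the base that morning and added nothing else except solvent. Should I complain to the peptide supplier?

Pairs like this arise when acetaldehyde in triethylamine condenses with a peptide's N-terminus, losing water to form a Schiff base. Your spacing of 13.008 at charge two matches the expected 26.016 Da. Trimethylamine and tripropylamine likewise carry aldehydes that add 12 and 40 Da, and distillation does not reliably prevent this.

Before blaming the supplier, add n-propylamine to your base at 7–9 mol% of the triethylamine to trap the aldehyde. Leave it for 20 minutes at room temperature before adding peptide. The partner should disappear in that sample but persist in an untreated one run beside it.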